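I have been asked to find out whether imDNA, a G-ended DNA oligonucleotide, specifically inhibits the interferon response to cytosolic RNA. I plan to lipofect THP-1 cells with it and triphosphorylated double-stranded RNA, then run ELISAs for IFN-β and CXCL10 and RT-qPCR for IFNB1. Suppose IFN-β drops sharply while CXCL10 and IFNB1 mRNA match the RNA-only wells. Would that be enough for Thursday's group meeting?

My temptation would be to say that cells making normal CXCL10 must be well. In this system, that is wrong. Global translation and viability fall, and IFNB1 mRNA is caught in the shutdown, while CXCL10 mRNA stays on polysomes. Nobody knows how it escapes, but my two ELISAs would make toxicity look specific.

So I need an MTT plate, read at 20 hours. Losing the protein while keeping its message also means I must measure translation itself. At 6 hours I will give 1 µg/ml puromycin for 10 minutes, lyse the cells, and immunoblot for puromycin against a total protein stain. My lanes will be untreated cells, RNA plus imDNA, RNA plus a T-ended control, and cycloheximide to show what shutdown looks like.

If both checks are normal, I will look at retention, protein stability, assay interference or interferon-specific translation. If either falls while CXCL10 holds, I will drop CXCL10 as my health control and make no claim of specific inhibition on Thursday.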